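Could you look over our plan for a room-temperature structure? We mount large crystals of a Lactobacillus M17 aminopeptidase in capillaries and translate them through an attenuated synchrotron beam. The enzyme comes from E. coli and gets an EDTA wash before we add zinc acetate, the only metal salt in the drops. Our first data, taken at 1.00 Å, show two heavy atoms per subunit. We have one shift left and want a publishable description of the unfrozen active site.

Most people would build two zincs and cite the anomalous peaks, but manganese also gives peaks at your wavelength. It can come from E. coli and remain at both positions after EDTA and zinc treatment. Modeled as zinc, it merely refines to roughly 0.8 occupancy. Evidence on how common this is remains thin, so spend your shift testing your own crystals.

1. Back-soak a crystal in metal-free solution, since liquid in the capillary fluoresces too. Excite it at 0.98 Å and look for emission at 5.90 keV (manganese) and 8.64 keV (zinc).
2. Most importantly, collect from that same crystal at 0.98 and 1.305 Å, straddling zinc's 1.283 Å edge. Keep the dose low and Friedel mates separate.
3. Calculate anomalous difference maps with refined phases and one resolution cutoff, calibrating against any sulfur peaks.
4. Divide each long-wavelength peak by its short-wavelength counterpart. Expect about 0.2 for zinc and 1.6 for manganese, with mixtures in between.

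Iron, cobalt, nickel, and copper peaks also rise, so let the spectrum name the element before you finish refining.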